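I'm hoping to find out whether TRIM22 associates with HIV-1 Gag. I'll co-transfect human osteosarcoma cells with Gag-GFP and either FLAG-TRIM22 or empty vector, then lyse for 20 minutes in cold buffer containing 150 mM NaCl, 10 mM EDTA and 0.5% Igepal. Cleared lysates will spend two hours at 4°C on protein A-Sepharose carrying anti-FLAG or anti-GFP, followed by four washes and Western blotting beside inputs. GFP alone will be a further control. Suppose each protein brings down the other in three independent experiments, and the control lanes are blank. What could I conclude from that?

A co-precipitation band reports that one protein stayed attached, directly or through partners, to the other during capture and four washes. If there were no association, Gag-GFP sticking to beads or anti-FLAG would also appear with empty vector, and TRIM22 binding to GFP or anti-GFP beads would appear with GFP alone. Blank controls, given comparable inputs, exclude those explanations, and reciprocal recovery strengthens the case.

RNA could provide a link, since Gag binds it through nucleocapsid and the buffer contains no nuclease. To explain the whole signal, however, TRIM22 would also have to hold the same RNAs, itself or through a partner, firmly enough to survive washing in both directions. Gag's affinity for RNA supplies only half of that bridge, and nothing given points to the other half. The EDTA also dissociates polysomes, reducing one source of incidental tethering. Bridging remains possible, but it bears on how the proteins associate and is no reason to discard the result. Treating half the lysate with RNase A, and confirming digestion, would address it, although loss of signal could also mean that TRIM22 prefers RNA-assembled Gag multimers.

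Prolonged exposure to 10 mM EDTA might also loosen the zinc-binding domains of either protein. In a brief, cold incubation, this is more likely to weaken recovery than to create it.

The supported conclusion is that FLAG-TRIM22 reproducibly associates with Gag in extracts of co-transfected cells, independently of the GFP tag. Direct binding, independence from RNA and association at endogenous levels are further claims that would each need their own test.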